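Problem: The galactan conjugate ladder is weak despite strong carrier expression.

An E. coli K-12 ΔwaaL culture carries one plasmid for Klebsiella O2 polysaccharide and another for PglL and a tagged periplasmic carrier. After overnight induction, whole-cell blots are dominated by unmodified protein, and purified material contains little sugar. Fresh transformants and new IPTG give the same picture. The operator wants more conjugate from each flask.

Possible cause: Residual host O-antigen genes are interfering. The native wbbL defect prevents O-antigen synthesis and the waaL deletion prevents ligation, but neither removes the other enzymes. Replacing reagents leaves them untouched too.

Check: Using an unsaturated tag blot, subtract background and calculate ladder/(ladder + unmodified band). The ladder should react with glycan serum and vanish without PglL. Verify polysaccharide synthesis by staining a ligase-positive host. If conversion proves high, keep the strain and examine recovery.

Remedy: For low conversion, try deleting wbbH through wbbL before tuning induction. Use lambda Red followed by marker excision, sparing wecA and required precursor genes. With this glycan and enzyme, the conjugate can become the dominant form and sugar yield can climb by about an order of magnitude.

Verification: Grow edited and original hosts with matching plasmids and induction. Compare both the fraction and purified conjugate sugar per litre. If neither improves, check glycan supply and transferase expression.

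Limits: Support comes from only a few constructs. Other native clusters may behave differently, and pathways that use a deleted enzyme may suffer.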